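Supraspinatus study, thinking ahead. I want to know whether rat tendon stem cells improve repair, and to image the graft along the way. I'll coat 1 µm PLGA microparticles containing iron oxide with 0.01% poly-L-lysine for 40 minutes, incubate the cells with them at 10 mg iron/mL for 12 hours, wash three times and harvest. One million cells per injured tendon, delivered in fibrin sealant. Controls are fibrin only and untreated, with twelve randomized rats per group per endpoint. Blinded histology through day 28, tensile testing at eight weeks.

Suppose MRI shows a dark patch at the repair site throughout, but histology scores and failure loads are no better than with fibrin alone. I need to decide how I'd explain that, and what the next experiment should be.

If I wrongly concluded that these cells don't help, where would I have gone astray? Neither fibrin alone nor untreated tendon tells me whether the cells I implanted were healthy, so I come back to labelling. Typical loading uses roughly 10 to 100 µg iron/mL, and 10 mg/mL is a hundred to a thousand times that. Micron particles would settle thickly onto the cells, with poly-L-lysine promoting adhesion and uptake. Over twelve hours, I'd expect membrane damage, lysosomal overload and oxidative stress. To erase a benefit, that would need to kill or disable much of the graft, which seems likely at this dose. Three washes won't remove internalized particles, and probably won't clear the adherent ones.

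Can the dark patch reassure me? It reports iron, whether that sits in living graft cells, debris, free particles or host macrophages. With this load, it could easily persist after the graft had died, while the particles themselves provoked inflammation.

I'd therefore read the result as no benefit from this heavily labelled preparation, most likely because labelling compromised it, leaving the value of healthy cells untested. Before using rats, I'd check whether I meant 10 µg/mL, then titrate roughly 10 to 100 µg/mL against unlabelled cells, measuring viability, proliferation, tenogenic markers and MRI contrast over several days. Then I'd compare unlabelled cells, safely labelled cells, particles in fibrin and fibrin alone, tracking survival independently with luciferase. Unlabelled cells versus fibrin would answer my repair question.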